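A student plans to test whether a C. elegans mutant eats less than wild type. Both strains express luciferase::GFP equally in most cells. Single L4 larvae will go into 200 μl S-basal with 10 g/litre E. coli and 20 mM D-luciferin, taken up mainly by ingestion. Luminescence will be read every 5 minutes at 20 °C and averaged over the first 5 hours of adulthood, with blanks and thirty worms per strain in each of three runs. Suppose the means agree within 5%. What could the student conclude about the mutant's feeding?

Light can report feeding only while luciferin supply limits the reaction. Firefly luciferase has a Michaelis constant of roughly 10 μM in vitro, with apparent values in cells reaching hundreds of micromolar. A bath at 100 μM could plausibly keep tissues below saturation, since only a fraction gets in. The proposed 20 mM is two hundred times higher.

As a rough estimate, a worm of a few nanolitres, pumping 200 times a minute and retaining 0.01 to 0.1 picolitres each time, takes in 0.1 to 1 nanolitre an hour. At 20 mM, that delivers around 1 to 10 mM of luciferin per hour across its body volume, before losses. Even with poor absorption and rapid export, saturation is likely, particularly as loading starts in L4. The well holds 4 micromoles, so the supply will not run down.

For illustration, with a Michaelis constant of 50 μM, halving internal luciferin from 2 mM to 1 mM reduces light by only about 2%. A mutant eating half as much would then fall within the observed agreement. Brightness would mainly reflect enzyme amount, which is matched, and ATP.

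The student therefore could not conclude that the mutant feeds normally, because similar means are expected even with a substantial defect. Luciferin should be titrated down, starting around 100 μM, to a range where light rises roughly in proportion to concentration. The comparison should then be repeated with a known slow feeder, such as eat-2, to show that the assay detects reduced intake.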